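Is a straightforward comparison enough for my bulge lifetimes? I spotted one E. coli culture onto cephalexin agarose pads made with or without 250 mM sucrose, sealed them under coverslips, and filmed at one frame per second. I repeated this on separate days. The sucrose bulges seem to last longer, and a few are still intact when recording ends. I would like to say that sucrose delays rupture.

These lifetimes arise when membrane pushes through a defect in the weakened wall and enlarges until it fails. Its tension is pR/2, where p is turgor pressure and R is bulge radius, so lower pressure or slower growth can postpone bursting.

Such timings can mislead under perfusion, because moving liquid can detach bulges, which then stop growing and persist. That situation calls for a flow-only control and separate scoring of detachment. Both your conditions are on sealed pads, however, so there is no flow, and your sucrose-free pads are the right control.

Go ahead with the ordinary comparison. Time each bulge from a fixed radius, such as 0.2 μm, to rupture, using the first to burst when a cell has several. Tally events shorter than a second separately. Keep those still intact at the end as censored observations. Plot survival curves, use a distribution-free comparison such as a log-rank test stratified by day, and give bootstrap intervals. If the difference holds across days, you can report that sucrose delays rupture under these conditions.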